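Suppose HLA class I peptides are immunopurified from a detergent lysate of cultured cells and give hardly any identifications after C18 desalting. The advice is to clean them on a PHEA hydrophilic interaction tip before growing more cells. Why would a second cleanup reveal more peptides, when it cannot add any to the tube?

It removes molecules that hide them. Identification requires a peptide to be present, to ionize and to be selected for fragmentation. C18 retains by hydrophobicity, so detergents and polymers accompany the peptides and then coelute with them, suppressing ionization and competing for selection. Hundreds of peptides can thus be present yet unidentified.

The remedy must separate by another property. In high acetonitrile, polyhydroxyethyl aspartamide (PHEA) retains peptides through polar interactions while these contaminants pass. Adding water releases the peptides.

Accordingly, dissolve the dried sample in 10 µl of 200 mM ammonium formate and add 90 µl acetonitrile. Load onto 10 µl PHEA equilibrated in 90% acetonitrile, 20 mM ammonium formate, pH 3. Wash with 100 µl of that solvent, then elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

Heavily contaminated cell-line preparations give roughly triple the identifications obtained with C18. Some of that difference may reflect peptide loss on C18 loaded without trifluoroacetic acid. Contaminant removal helps regardless, so put the existing eluate through PHEA and rerun it before expanding the culture.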